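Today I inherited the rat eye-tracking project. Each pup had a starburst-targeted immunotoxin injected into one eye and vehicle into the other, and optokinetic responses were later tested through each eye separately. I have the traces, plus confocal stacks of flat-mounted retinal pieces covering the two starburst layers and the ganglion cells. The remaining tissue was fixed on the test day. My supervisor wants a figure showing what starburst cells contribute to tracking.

The paired design handles differences between rats, but it tells me nothing about what else died in the injected eye. Neither would a clean antibody stain, since living cells can take up a conjugate and die without labeling after fixation. My real problem is that the stacks stop short of the horizontal cells. Most of those could be gone while the ganglion cell layer looks respectable. Support for that possibility is narrow and comes from young ferrets, so I have to look in rats myself.

I'll cut the leftover tissue vertically at equivalent eccentricities and check calbindin's pattern in vehicle eyes. Then I'll run ChAT, calbindin and Brn3a, with DAPI for thickness. Horizontal cells get their own tally at the outer margin of the inner nuclear layer. For each rat and class, I'll take 1 − (treated cells per millimeter / vehicle cells per millimeter) and plot it beside the starburst value. Any surprise gets a second marker.

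If another class has dropped substantially, my legend will describe the injection's effect on tracking. Assigning that effect to starburst cells would take a separate, cleaner manipulation.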